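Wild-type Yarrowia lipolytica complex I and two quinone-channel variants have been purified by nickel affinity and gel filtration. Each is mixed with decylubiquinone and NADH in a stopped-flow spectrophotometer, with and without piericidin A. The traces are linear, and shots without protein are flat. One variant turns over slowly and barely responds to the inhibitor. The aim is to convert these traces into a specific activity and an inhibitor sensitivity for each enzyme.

The detector records every reaction that consumes NADH. Yarrowia's alternative dehydrogenase, NDH2, also reduces decylubiquinone and can survive both columns, so:

v(NADH) = C + N + B

Here C is complex I turnover, N is NDH2 turnover and B is background. Piericidin leaves a fraction f of C but spares NDH2:

v(NADH, inhibited) = fC + N + B

A dead variant carrying NDH2 therefore resembles a resistant one. Subtraction gives (1 − f)C, erasing any truly resistant activity. Protein-free shots omit N, and N varies between preparations, so no constant corrects it.

The solution is to remove N with deamino-NADH (dNADH), which NDH2 essentially cannot oxidize:

v(dNADH) ≈ C + B

Repeat the shots with final concentrations of 200 µM dNADH and 200 µM decylubiquinone, with and without 1 µM piericidin. Following A340 minus A380, calculate µmol/min/mg as |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path in cm × enzyme in mg/mL).

Inhibited wild type estimates B. If the inhibited variant clearly exceeds B, test resistance by titration. Normalize to complex I content only when activity exceeds B, since division otherwise merely rescales background.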